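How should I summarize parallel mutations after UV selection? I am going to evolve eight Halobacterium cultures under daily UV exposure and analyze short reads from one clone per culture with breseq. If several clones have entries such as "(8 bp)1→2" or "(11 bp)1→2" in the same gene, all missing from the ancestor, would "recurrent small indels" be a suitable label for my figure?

Many insertion sequences duplicate a short target on entry, and in Halobacterium that duplication can be all breseq shows for an element of a kilobase or more. Your 8 and 11 bp entries fall within the target-site range, so "small indels" could misdescribe them badly. To separate insertions from true slippage duplications, run PCR across each site, look for a product about a kilobase or more above the reference length, and identify its contents by Sanger sequencing. Use "probable insertions" in the draft figure, then label each allele from its sequence.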